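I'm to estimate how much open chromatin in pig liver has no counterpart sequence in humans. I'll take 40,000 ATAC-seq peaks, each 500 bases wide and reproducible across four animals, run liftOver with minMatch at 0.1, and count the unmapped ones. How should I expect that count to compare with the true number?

Noisy peak calls are the obvious worry, but these recur across four animals. What bothers me more is that I'd be counting one search's failures as absences. Any search that uses shortcuts to find and filter candidates overlooks some real matches, and its output can't distinguish overlooked from missing.

Here the searching was done when the chains were built, and my generous threshold can't reach sequence they omit. That inflates the count between human and mouse, so I suspect it will make pig chromatin look too novel as well, though I can't say by how much.

I'll call a peak non-alignable only if an independently built multispecies alignment also fails. After matching assemblies, I'll query all 40,000 against Ensembl's mammalian EPO alignment, accepting any peak with at least one base opposite a human base. Equal mapping rates could hide different misses, so I'll tabulate both, each alone and neither. Peaks placed only by EPO, with sensible flanking genes, would confirm my suspicion. The number I hand over will be the "neither" count.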